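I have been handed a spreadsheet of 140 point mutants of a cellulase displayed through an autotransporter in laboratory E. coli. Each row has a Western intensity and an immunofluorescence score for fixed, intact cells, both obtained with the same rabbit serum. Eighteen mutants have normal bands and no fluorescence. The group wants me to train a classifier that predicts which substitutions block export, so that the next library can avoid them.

My classifier will learn whatever the labels measure, and these measure antibody binding. The blots show that the serum recognizes denatured cellulase. On cells, one substitution might alter the fold enough to hide every accessible epitope while leaving export and activity intact. I could end up steering the library away from useful enzymes.

So those eighteen get "not detected by this antibody" until I have better labels. I'll request proteinase K treatment of unfixed cells, starting at 20 µg/mL and 10^9 cells/mL at 37°C, timed to strip wild type while sparing a protease-sensitive periplasmic control. The rabbit serum will do for those blots. I also want surface staining of a distant FLAG tag, with expression checked and untagged and export-defective controls included.

Exposure in either assay, ideally both, earns "exported". "Defective" requires expressed protein that is digested only after permeabilization, with no surface tag or release. Contradictory rows stay out of training.

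Evidence on how often serum misses exported mutants is too thin to supply a correction factor, so each dark row needs testing.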